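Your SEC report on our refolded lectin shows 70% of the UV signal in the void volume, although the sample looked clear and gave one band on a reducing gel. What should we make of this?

Most likely, much of your lectin has refolded into soluble aggregates. These can be too small to cloud the sample, and SDS with reductant breaks them into a single band. The 70% may overstate their mass, because large particles also scatter UV light.

First compare the native oligomer's size with the column's exclusion limit, since many lectins are dimers or tetramers. Then take a spectrum of the void fraction and run it on a gel with and without reductant. A260 above A280 with little protein suggests nucleic acid, which calls for nuclease treatment. A ladder seen only without reductant indicates disulfide crosslinks, while a strong subunit band in both lanes favours noncovalent aggregation.

Folded lectins can also bind dextran or agarose columns, exaggerating the void's share. If recovery was low, the run is worth repeating with 0.2 M of a competing sugar.

For the next refold, drop to about 0.05 mg/mL with 0.5 M arginine, the binding sugar and any required metals. Include 3 mM reduced and 0.3 mM oxidised glutathione if it has native disulfides, or 1 mM DTT if its cysteines should be free.

Meanwhile, test any correctly sized peak for sugar binding, as it may supply all you need. Avoid judging the unfractionated sample by haemagglutination, because aggregates can agglutinate cells too.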